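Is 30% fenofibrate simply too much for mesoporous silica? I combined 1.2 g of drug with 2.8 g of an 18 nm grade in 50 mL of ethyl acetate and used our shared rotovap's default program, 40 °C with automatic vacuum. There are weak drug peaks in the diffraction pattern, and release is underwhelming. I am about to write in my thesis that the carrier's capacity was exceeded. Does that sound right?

That conclusion would blame the carrier for crystals your evaporation program may have caused. At 40 °C, fenofibrate probably precipitates before it gets into the pores, whereas hot solvent keeps it dissolved. Remake the same mixture and distil it vented, at atmospheric pressure, so that it boils at 77 °C. Leave the pump off, since vacuum lowers the liquid's temperature even in a hot bath. After the liquid disappears, dry below 10 mbar for 30 minutes. Recheck diffraction and release, and reduce the loading only if they still disappoint.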